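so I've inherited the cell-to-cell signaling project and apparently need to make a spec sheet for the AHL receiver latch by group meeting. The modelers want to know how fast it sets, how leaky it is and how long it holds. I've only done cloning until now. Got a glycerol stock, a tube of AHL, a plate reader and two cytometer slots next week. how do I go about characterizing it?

You can get all three numbers from one AHL pulse experiment. Streak the stock and grow three colonies, plus a nonfluorescent control. First, use the plate reader to follow fluorescence and OD600 with no AHL and tenfold steps from 0.1 nM to 10 µM, then find the lowest saturating dose. Brief pulses may need much more, so test 1, 2.5, 5 and 10 times that, checking growth.

For cytometer slot one, give log-phase cells each dose for 0, 15, 30, 60, 120 and 240 minutes. Wash twice, since carryover keeps inducing, and grow for three hours before reading. The exposure that switches half the cells is your set time, reported with its dose and time since washout. If it's still falling at the top dose, say so. The untreated percentage on is your leak.

Dilute the switched and untreated cultures 1:1000 daily without AHL until slot two, ideally three days later. Report hold as the percentage still on, counting ten generations per passage.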